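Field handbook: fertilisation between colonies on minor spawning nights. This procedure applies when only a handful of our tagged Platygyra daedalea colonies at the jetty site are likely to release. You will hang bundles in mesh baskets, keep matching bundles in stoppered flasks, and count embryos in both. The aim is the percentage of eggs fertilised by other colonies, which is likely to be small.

Subtracting flask counts is tempting, but bundles can self in mesh while sealed controls stay blank. The cause is uncertain, and the whole remainder could be selfing.

1. Sample donors and gravid neighbours, because paternity assignment needs candidates.
2. Rear broods separately for at least 36 hours, so that each larva's mother is known.
3. Genotype larvae and adults, allowing mothers as fathers, to expose selfing.
4. Multiply total fertilisation by the outcrossed fraction, since only those larvae count.
5. Without genotypes the source is unknown, so report the total as an upper bound.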